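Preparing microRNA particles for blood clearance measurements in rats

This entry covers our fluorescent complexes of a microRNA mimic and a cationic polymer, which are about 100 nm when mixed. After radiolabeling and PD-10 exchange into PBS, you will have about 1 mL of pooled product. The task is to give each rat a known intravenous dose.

1. Filter the pool through sterile 0.22 µm PVDF, because desalting can produce micron-sized aggregates that may lodge in the lungs if injected directly. Allow for losing roughly 20%.
2. Measure the filtrate's activity and its concentration against particle standards, because stock values no longer apply.
3. Inject a permitted volume equal to dose per kilogram × rat mass ÷ filtrate concentration, so that losses are accounted for.
4. Validate size, recovery and RNA retention beforehand without radioactivity, because this practice comes from one siRNA platform. Particles approaching the pore size cannot be treated this way.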